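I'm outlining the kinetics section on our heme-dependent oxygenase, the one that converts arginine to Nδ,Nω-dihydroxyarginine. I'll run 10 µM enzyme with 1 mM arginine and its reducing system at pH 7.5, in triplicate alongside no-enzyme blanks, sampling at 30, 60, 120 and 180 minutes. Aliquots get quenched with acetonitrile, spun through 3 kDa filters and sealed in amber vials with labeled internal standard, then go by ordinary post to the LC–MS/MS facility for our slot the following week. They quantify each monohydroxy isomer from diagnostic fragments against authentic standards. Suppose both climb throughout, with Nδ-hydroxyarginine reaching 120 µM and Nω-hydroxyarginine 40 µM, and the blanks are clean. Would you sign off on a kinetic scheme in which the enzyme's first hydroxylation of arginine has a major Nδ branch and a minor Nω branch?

The facility will measure how much of each isomer is in the vial a week after quenching, whereas the scheme asserts how fast the enzyme makes each from arginine. Misassignment is unlikely to separate the two, given diagnostic fragments and authentic standards, and the internal standard makes a threefold ionization artifact improbable. Clean blanks exclude appreciable hydroxylation by the reducing system alone.

Those blanks never contain the dihydroxy product, however, and that compound would give authentic Nδ-hydroxyarginine by losing its Nω oxygen. Acetonitrile and filtration remove the enzyme, but small reductants pass through, and amber glass does nothing about days at ambient temperature. Hydroxyguanidines are redox active, so conversion of product to the Nδ isomer, or selective loss of the Nω isomer, is a real risk. Rising curves offer no reassurance, because later aliquots would hold more product to decompose, and triplicates would age alike.

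Even perfectly preserved samples would leave a deeper problem. Each intermediate's concentration reflects formation minus consumption. If, purely for illustration, 200 µM of dihydroxy product had formed through the Nω isomer, that branch would have carried 240 µM against 120 µM for Nδ, reversing the ranking with identical monohydroxy readings. The Nδ isomer could even be abundant because it is a dead end. Excess arginine might limit the second hydroxylation by competition, but that depends on unknown specificities and would not protect an intermediate that stays bound.

The scheme should therefore not be signed off on these data. That judgment is firm, although the proposed ranking may yet prove correct. Repeat the time course with the dihydroxy product also quantified, using frozen shipment and quenched matrix spiked separately with each of the three compounds to expose any conversion in transit. Then supply each monohydroxy isomer as substrate, in competition with labeled arginine, to establish how quickly it is consumed before calling either branch major.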